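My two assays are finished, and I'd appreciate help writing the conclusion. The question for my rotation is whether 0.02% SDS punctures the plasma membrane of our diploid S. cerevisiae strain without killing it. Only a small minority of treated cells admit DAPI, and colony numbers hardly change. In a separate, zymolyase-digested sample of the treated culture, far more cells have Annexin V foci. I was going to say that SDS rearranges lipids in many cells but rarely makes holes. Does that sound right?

Neither half of that sentence is secure yet. Some foci probably mark bud scars, where phosphatidylserine is exposed even without detergent. Meanwhile, holes appear to be repaired so promptly that DAPI overlooks most of them. Two further experiments will address both problems.

Begin with the foci. Grow cells for three hours in rich medium with or without 0.02% SDS. Transfer them to buffered 1.2 M sorbitol containing about 50 µg/ml Zymolyase 100T, and allow 60–90 minutes at room temperature, stopping when Annexin V can reach the membrane and scars are still intact. Stain for 20 minutes with red Annexin V, add Calcofluor white, and image both signals at every depth.

The scoring matters most. Ignore a focus that lies on a ring of chitin, because the ring is a scar. Accept one that lies on a small solid deposit, because injured sites lay down chitin too. For each culture, your value is 100 × (cells with one or more foci outside scars) / (all cells scored). List ruptured and wholly stained cells on their own. Merely subtracting an untreated total would miss wounds on mothers whose scars already stain.

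Scar labeling has had little independent confirmation, so look at how often it occurs in your diploid. Untreated foci should mostly match rings, and the new ones should match solid deposits.

Then return to the holes. Set up four tubes of undigested cells in DAPI medium: plain, SDS only, 20 mM EGTA only, and SDS with EGTA. Read them after 15 minutes. EGTA removes the calcium that repair needs. If resealing has been hiding wounds, expect the last tube to show several times the uptake of SDS alone while EGTA alone stays low. Pkc1-GFP gathering at local cortical sites would strengthen the case.

If you see that pattern, write that the results support wounding followed by rapid resealing, and quote the fraction with foci outside scars. Neither assay counts every cell ever injured, and EGTA may itself make injury easier.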